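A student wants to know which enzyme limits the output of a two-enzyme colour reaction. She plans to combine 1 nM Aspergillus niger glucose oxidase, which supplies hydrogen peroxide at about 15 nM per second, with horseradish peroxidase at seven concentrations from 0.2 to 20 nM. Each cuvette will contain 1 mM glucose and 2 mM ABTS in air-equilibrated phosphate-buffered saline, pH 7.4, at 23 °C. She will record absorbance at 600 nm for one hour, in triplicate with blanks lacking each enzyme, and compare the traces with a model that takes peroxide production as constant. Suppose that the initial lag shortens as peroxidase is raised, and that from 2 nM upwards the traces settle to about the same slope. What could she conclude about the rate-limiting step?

Once peroxide reaches a steady level, peroxidase must consume it as fast as the oxidase makes it. Extra peroxidase then lowers that level and shortens the lag without raising the final slope.

Oxygen depletion could also impose a shared ceiling, but an hour at 15 nM per second uses only 54 µM of roughly 250 µM dissolved oxygen, along with about 5% of the glucose. At 1 mM glucose, far below its Km, the oxidase is fairly insensitive to that oxygen loss, so constant production is a reasonable approximation.

The ABTS radical can also fade at pH 7.4 or be reduced by the oxidase. This could lower the apparent yield or bend late traces, but it would have to offset a tenfold increase in peroxidase almost exactly to fake the plateau, which is implausible.

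She can conclude that glucose oxidase limits steady output from 2 nM peroxidase upwards under these conditions, while peroxidase governs the lag. The common slope should approach 30 nM ABTS radical per second, since each peroxide yields two. Below 2 nM, peroxidase affects the observed rate, either by prolonging the lag or because its capacity falls short of the peroxide supply.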